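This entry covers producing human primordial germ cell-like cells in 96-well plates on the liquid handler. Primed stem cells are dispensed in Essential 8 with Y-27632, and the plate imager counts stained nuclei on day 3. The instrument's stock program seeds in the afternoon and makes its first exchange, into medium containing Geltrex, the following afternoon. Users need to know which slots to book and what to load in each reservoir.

The stock program lets cells attach for a day before they receive matrix, a delay that yields epiblast-like or amniotic cysts lacking germ cell-like cells. Book two slots on seeding day instead.

1. Coat wells with 1% Geltrex for at least an hour at 37°C to support attachment.
2. Dispense 35,000 single cells/cm² in Essential 8 with 10 µM Y-27632. Start the timer, because all steps count from seeding.
3. **At 2.5 hours, gently exchange into Essential 8 with 4% Geltrex and 10 µM Y-27632.** This timing determines the lineages, and freshly dissociated cells still need the inhibitor. Mix cold to prevent gelling.
4. At 24 hours, supply overlay without Y-27632, since the cells have recovered. Repeat daily to maintain the matrix.
5. On day 3, score the fraction of all nuclei positive for TFAP2C, SOX17 and NANOG, because SOX17 alone includes endoderm. Expect a few percent.

The best interval is only roughly known, so qualify new lines and lots by comparing marker counts after 2-, 12- and 24-hour overlays.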